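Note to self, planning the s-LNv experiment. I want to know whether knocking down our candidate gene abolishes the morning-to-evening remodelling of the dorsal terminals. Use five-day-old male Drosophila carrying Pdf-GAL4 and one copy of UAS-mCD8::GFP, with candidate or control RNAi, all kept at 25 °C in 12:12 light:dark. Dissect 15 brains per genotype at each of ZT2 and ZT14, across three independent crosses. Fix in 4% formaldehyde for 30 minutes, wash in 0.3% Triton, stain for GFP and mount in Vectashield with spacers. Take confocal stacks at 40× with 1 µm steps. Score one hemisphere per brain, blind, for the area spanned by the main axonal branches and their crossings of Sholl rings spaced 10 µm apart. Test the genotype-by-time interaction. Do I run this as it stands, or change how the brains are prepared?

What I will score is the outline of GFP-labelled membrane, so the question is whether anything other than branch arrangement could change that outline between ZT2 and ZT14, or conceal a change. PDF staining would be a concern because peptide levels in the terminals cycle, but I am staining a stable membrane marker. The knockdown could dim the reporter through its effect on the driver, and that might hide the finest processes. However, I am scoring antibody-amplified main branches, which should tolerate modest differences in brightness. The control RNAi also matches the number of UAS transgenes competing for GAL4.

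Could preparation distort the arbor? Thirty minutes in 4% formaldehyde followed by Triton is routine for adult fly brains. It might alter delicate membrane structures, but it should preserve axonal branches spanning tens of micrometres. Any shrinkage should be shared across groups, and I have no reason to expect it to depend on both genotype and time. Flattening under the coverslip could inflate the spread, but the spacers deal with that. The terminals lie near the surface, so antibody penetration should be adequate, and 1 µm steps are fine for rings 10 µm apart.

Tightly bundled axons will merge optically and give fewer crossings, but bundling is part of the remodelling I want to measure. The large LNvs also express the driver, but project mainly to the optic lobes and across the posterior optic tract, away from my scoring region.

ZT2 and ZT14 sample the expected open and compact states, and the controls will show whether I resolve them. Two times cannot exclude a shifted rhythm, but they do answer my question about the morning-to-evening difference. Blind scoring, one hemisphere per brain, independent crosses and the interaction test all suit that comparison.

I am confident that nothing here justifies a different preparation. I will run it as it stands.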